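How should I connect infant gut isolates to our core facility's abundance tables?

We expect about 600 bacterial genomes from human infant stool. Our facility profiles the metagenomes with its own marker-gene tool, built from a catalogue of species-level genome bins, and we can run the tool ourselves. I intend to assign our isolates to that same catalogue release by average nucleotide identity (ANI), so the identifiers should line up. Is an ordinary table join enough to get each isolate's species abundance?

First find out which identifier the tool gives each of your bins. Sharing a catalogue does not force a marker classifier and a whole-genome classifier to agree. In human gut collections, genomes from one ANI bin can come out consistently under another identifier, so a plain join can show them as missing or hand them another bin's numbers. Most labels agree. The evidence is slim and comes from MetaPhlAn4's January 2022 database, so for your facility's tool this is a risk to check, and any affected bins may be different ones.

Start with FastANI against the catalogue's centroids, or representatives for bins lacking one. Treat the top hit as provisional if identity exceeds 94% and alignment exceeds 30%. That leaves room for slightly broad species, but members of a bin can then differ by as much as 10–12%.

Next, make artificial reads from a random subset of every bin, and from each genome without an acceptable hit. ART with `-ss HS25` is one option. You could begin with three to five genomes per bin at tenfold coverage, though those amounts are not validated. Feed the genomes through the tool one by one, with precisely the version, database and settings that the facility uses on your infant samples.

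Then work through the answers.

- Where the identifiers match, leave them.
- Where a bin's sampled genomes all get the same different identifier, apply it to the whole bin. An unsampled minority could still behave differently.
- Where answers vary within a bin, try running all its members, screen them for contamination and settle each separately.
- Where ANI gave no label, use the tool's. If it gives none either, exclude the genome.
- Where ANI gave a label but the tool detects nothing, mark the abundance unknown, since a zero would be uninformative.

The comparison exposes disagreement whatever its cause and takes modest computing time. Whether it improves your eventual results is not established, and the new identifiers are no proof of species. Keep ANI for classification, and use the tool's identifiers as your join key.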